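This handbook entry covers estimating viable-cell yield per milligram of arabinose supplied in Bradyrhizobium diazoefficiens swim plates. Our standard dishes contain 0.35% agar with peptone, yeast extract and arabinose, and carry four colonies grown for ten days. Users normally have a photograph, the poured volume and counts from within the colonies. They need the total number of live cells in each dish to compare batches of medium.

1. Divide the whole dish into colony zones, gaps and outer bands. Clear regions belong in the total, because gaps can hold about 10⁸ CFU/ml and agar 4 mm beyond an edge about 10⁷.
2. Measure each region directly. An exponential tail anchored to broth turbidity can put the outer density 100-fold too low, since agar obscures cells and some appear to swim ahead.
3. Sample from the outside inward to limit carryover, covering enough distances to reach the detection limit or dish wall. The guide values come from one strain and do not establish how far cells extend. Use an uninoculated blank.
4. Release the cells by adding 100 µl of agar to 900 µl of diluent, vortexing for 30 seconds, shaking for 10 minutes and vortexing again.
5. To obtain countable spots, plate three 20 µl drops at each cumulative dilution from 10⁻² to 10⁻⁶, or to 10⁻⁸ for turbid regions. Incubate for about five days.
6. Calculate CFU/ml as colonies/(0.02 × cumulative dilution), including step 4. Multiply by each region's volume, sum the results and divide by the arabinose supplied. Report the clear regions' share, because it shows how much a colony-only total would miss.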